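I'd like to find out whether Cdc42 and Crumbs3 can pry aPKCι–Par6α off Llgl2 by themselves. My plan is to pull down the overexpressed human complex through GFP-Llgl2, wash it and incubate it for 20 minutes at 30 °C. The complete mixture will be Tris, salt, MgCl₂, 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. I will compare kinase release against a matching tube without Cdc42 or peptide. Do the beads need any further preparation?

No, the washed beads are ready to use. Extra preparation matters when you ask whether ATP-driven release needs the regulators. At 16 °C, ATP alone removes most of the kinase from washed complexes within minutes, which hides their contribution. For that question, you would first load the beads with ADP and Mg²⁺.

Your mixture contains no ATP, and you are asking what the pair does unaided. There is no ATP-driven release to mask the effect, so the ordinary assay fits.

Split one bead preparation evenly between the regulator mixture and your control, keeping GTPγS, magnesium and any peptide solvent equal. After 20 minutes at 30 °C, separate the supernatants from the beads and blot equivalent shares for aPKCι. Probe for Llgl2 too, to confirm that the bait stays attached. Calculate release as supernatant kinase divided by the sum of supernatant and bead kinase.

Expect the pair to free roughly half. Go ahead without preloading, and read release above the control as destabilization by the regulators.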